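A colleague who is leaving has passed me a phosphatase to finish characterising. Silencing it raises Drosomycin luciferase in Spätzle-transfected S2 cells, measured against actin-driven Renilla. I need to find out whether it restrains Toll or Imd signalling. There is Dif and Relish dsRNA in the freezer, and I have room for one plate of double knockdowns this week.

Those two tubes are tempting, but they could point me to the wrong pathway. This reporter relies on Dorsal and Relish, with little need for Dif or the upstream Imd components tested. Relish knockdown could erase the increase even if it comes entirely through Toll.

I will pair the phosphatase dsRNA with MyD88, Imd or GFP dsRNA, keeping total dsRNA equal. Because labs have had mixed results with Relish, I will also check single knockdowns of Relish, Dorsal, Dif, MyD88 and Imd, alongside induced and uninduced GFP wells.

After about 48 hours, I will express each firefly/Renilla ratio as a percentage of induced GFP. Suppression by MyD88 but not Imd would support Toll, provided the Imd dsRNA blocks Attacin A induction by four hours of heat-killed E. coli.

Even then, I can only say that the increase needs MyD88. The phosphatase could act below the adaptor, damping the signal it sends. Confirmation will take several target genes in flies, with and without infection.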